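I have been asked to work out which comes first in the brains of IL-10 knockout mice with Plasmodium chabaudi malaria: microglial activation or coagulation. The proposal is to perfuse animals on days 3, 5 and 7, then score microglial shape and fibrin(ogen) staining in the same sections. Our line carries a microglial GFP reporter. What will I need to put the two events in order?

The order is only as good as my two start dates, and the clotting date worries me. This model has coagula moving through the cortex by day 3, although perfused tissue then stains too weakly to call. Microglia could appear to lead simply because I detected clotting late. I can't count on unperfused sections either, as they might still miss occasional passing objects.

So I need to watch both processes in living mice, beginning on day 1, with uninfected reporter knockouts prepared identically. Those controls also show me what surgery alone does to microglia.

Since GFP occupies the green channel, I'll use Alexa 647 fibrinogen and leave out Evans blue. The dose is 100 µL at 1.5 mg/mL intravenously, two days and one day ahead, with no heparin. Under anaesthesia, I'll take two-photon stacks at 4–6 sites through thinned skull, plus movies lasting 15–45 minutes.

I'll score both features blind, and order the events in superficial cortex by when each first departs from controls.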